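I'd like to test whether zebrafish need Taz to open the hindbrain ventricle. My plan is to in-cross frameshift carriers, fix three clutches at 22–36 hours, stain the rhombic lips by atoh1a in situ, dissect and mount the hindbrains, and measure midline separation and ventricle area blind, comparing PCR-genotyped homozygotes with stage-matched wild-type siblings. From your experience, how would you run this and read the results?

Your readout is the position of two atoh1a-expressing strips in fixed tissue. They move apart as the midline opens and the ventricle inflates, so their spacing is a reasonable proxy, provided something else isn't moving or erasing them.

The first alternative is handling. In situ processing shrinks tissue, and a coverslip can splay the lips. To fake a phenotype, though, this would have to act differently by genotype. Among siblings processed together it should mostly add scatter, which is small beside a real failure to open. Taz loss could also weaken atoh1a staining, but you are measuring position, so that matters only if the edges become untraceable.

A narrow ventricle could also reflect delay or poor circulation, which contributes to later inflation. Stage matching handles delay, and initial opening precedes circulation, so your earliest samples help separate these explanations. Finally, maternal Taz, Yap or compensation triggered by the frameshift transcript could hide a requirement. That would limit a negative result without undermining a positive one.

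I would run it as planned, sampling at about 22, 24, 30 and 36 hours. Stage by features outside the brain, note heartbeat and oedema, stain each clutch together, and keep the tails for genotyping. Mount with spacers and measure at fixed rhombomere levels, recording hindbrain length too. Roughly 50 embryos per time point will give a dozen of each homozygous class. If Taz is needed, mutant lips will stay apposed or separate only in patches, enclosing less area while their siblings form the usual diamond. A gap that catches up by 36 hours means delayed opening, while normal opening with poor later expansion points to inflation. If the genotypes overlap throughout, conclude that zygotic Taz is not detectably required with this allele.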